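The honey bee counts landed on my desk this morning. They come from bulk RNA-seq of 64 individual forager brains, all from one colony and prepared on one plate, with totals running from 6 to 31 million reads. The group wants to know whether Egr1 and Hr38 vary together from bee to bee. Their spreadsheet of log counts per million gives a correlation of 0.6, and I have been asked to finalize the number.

What worries me is the fivefold range in totals. Counts per million removes that only for genes whose counts grow in proportion, and many don't. If both genes still drift the same way with library size, 0.6 is inflated. If they drift oppositely, it is too low. One plate may mean smaller errors, but neither that nor a quiet PCA settles it.

I'll define L as the log filtered raw total and get each normalized gene's Spearman correlation with it. For 64 bees, ±2/√n is ±0.25, which should contain about 95% of genes. Then I'll plot my two genes, A and B, against L and calculate (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)] to see how much correlation remains with L held fixed.

If dependence is negligible, the spreadsheet stands. If not, each gene needs its own adjustment. With no subgroups and only one plate, I have little to build pseudo-replicates from, so I'll regress each gene on L and correlate the residuals. That also strips out any biology tied to L, so I'll ask for qPCR confirmation.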